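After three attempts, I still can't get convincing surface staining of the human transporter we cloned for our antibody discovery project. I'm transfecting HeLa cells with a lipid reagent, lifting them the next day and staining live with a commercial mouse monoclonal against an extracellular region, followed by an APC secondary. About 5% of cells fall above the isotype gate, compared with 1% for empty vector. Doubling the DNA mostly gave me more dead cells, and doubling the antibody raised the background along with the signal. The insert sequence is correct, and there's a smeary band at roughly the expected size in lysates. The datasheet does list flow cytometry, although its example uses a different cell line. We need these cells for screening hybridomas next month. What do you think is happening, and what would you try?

I suspect too few healthy cells are expressing it, with toxicity and early harvest contributing. Next most likely is that the transporter stays inside the cell, followed by an epitope that is damaged during lifting or inaccessible on live cells. The smear could be mature glycosylation, which would be encouraging, but transporters also smear when they aggregate.

I'd compare HeLa with 293T, using your original DNA amount and half that, with GFP plasmid making up a tenth of the total. Harvest at 48 hours with EDTA, avoiding trypsin. Stain one portion live on ice with a viability dye and another after fixation and permeabilization. Include empty vector and, ideally, the datasheet's cell line.

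If GFP cells are scarce but stain well, delivery is the problem, and 293T will probably solve it. If they stain only after permeabilization, suspect retention or a hidden epitope. A band that is largely Endo H sensitive supports ER retention. In that case, check whether your transporter needs a partner, such as CD98hc or CD147, remove any tag that could mask a terminal trafficking signal, and try 30 to 32°C from the day after transfection. If the datasheet line is also negative, try another antibody clone. Substrate uptake or surface biotinylation can confirm surface expression independently. For these blots, warm samples at 37°C instead of boiling them.

With screening next month, I'd also start a stable pool now, using lentivirus or a transposon, and make it doxycycline inducible if the transporter kills more cells than an equal amount of empty vector. Allow two to three weeks for selection and sorting, then freeze plenty of vials. Your fallback is transient 293T with GFP, where the GFP negative cells provide a control in every well.

If you immunized with human cells, screen in CHO alongside the parental line, or antibodies against other human surface proteins will swamp your hits.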